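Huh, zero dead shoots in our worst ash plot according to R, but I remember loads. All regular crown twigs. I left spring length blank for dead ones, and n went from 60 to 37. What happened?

Almost certainly R dropped your dead shoots. Blank lengths are read as NA, and na.omit(), drop_na() or a model involving spring length will discard those rows, leaving only survivors. If all 23 missing shoots were dead, mortality was 38%.

- Reload the raw file and run table(d$status, is.na(d$spring_length), useNA = "ifany") on that plot, using your column names. Check that all 23 blanks are deaths, since lost tags could look the same.
- Calculate mortality from the full data, and exclude missing lengths only when analysing growth. Watch for filter(spring_length > 0), which also drops NAs.
- If you have no status column, add one from your field sheets, with alive, dead and not found.

Keep the dead lengths as NA, because zeros would distort your growth estimates.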